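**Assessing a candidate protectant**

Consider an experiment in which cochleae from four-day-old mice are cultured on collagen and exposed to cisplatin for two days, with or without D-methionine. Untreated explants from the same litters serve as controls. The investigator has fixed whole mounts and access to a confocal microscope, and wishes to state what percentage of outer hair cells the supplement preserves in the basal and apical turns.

Most investigators would begin by staining with phalloidin and counting hair bundles. That shortcut serves reasonably well for low-dose gentamicin, which seldom leaves a bundle without a cell. Cisplatin, however, can decapitate several percent of hair cells, and their remnants inflate the count. After cisplatin, a bundle is evidence of an intact cell only when it has an associated body.

Label the tissue with both phalloidin and an antibody to myosin VIIa. Select a fixed length, such as 220 μm, at matched basal and apical sites, and acquire stacks extending through the cell bodies. Follow each bundle downward in single planes, as flattened images can superimpose it on an adjacent cell. Score connected pairs as intact, and record isolated bundles and isolated bodies in their own columns. For each turn, calculate:

Intact survival (%) = 100 × mean treated intact count / mean control intact count.

The distinction matters most when the benefit is small or protection appears complete. The frequency of decapitation is only roughly known and should be measured in each group.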